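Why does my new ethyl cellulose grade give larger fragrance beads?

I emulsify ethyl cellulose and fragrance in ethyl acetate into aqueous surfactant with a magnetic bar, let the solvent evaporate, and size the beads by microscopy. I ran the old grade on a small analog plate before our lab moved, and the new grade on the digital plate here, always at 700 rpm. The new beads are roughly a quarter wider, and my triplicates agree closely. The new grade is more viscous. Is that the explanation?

It could be, but the change of plate could also account for the whole gap. Different magnetic stirrers at matching settings can shift bead diameter by something like a third, possibly through motor behavior, magnetic coupling or plate design. The evidence is narrow and concerns another polymer, so you need to check your own system.

You might reason that diameter goes roughly as 1/rpm, so the digital plate would have to run a fifth slower, which sounds unlikely. That calculation cannot clear it, since speed alone does not describe the agitation delivered. Close triplicates cannot clear it either, as they repeat any instrument bias three times.

Make the old grade on the digital plate, in three separate batches, with the same beaker, bar and addition procedure. If the gap persists, you have evidence for a grade effect. If you still own the analog plate, run both grades on both and fit log(batch mean diameter) = grade + plate + grade × plate. Meanwhile, report that the beads grew when grade and plate changed together.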